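Dear colleague,

How would you know that a blocker had done only its job? Cell biologists estimate autophagy, or cellular recycling, from the fluorescent spots that pile up when a drug prevents their disposal. With prolonged treatment, counts can change even in mutants that lack autophagy, perhaps because other processes are upset.

Or take aminooxyacetate, meant to shut down bacterial hydrogen sulfide production. It can raise the output instead, probably by hitting similar enzymes that use sulfide up. Each drug moves the measurement in a way its label doesn't mention.

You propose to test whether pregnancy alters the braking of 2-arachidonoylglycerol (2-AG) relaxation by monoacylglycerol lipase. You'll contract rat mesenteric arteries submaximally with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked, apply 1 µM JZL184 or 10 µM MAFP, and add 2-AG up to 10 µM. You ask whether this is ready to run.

Your conclusion rests on treated minus untreated, and that subtraction collects every action of a drug. Your inhibitors are the blockers, and slackening of the vessel is the unadvertised action. Unlike the sulfide case, it runs in the direction you hope for, so you could mistake it for protection of 2-AG.

Please change the concentrations first. For reasons unknown, JZL184 above 300 nM and MAFP above 30 nM are reported to relax these arteries alone. The size of the effect is poorly documented, but you are about threefold and 300-fold over. Use 300 nM and 30 nM for 40 minutes, which suffices to enhance relaxation. You need no mutant for the check: in pregnant and nonpregnant animals, watch contracted segments with inhibitor or vehicle, without 2-AG, for as long as a curve takes. Reduce any concentration that costs you tone.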